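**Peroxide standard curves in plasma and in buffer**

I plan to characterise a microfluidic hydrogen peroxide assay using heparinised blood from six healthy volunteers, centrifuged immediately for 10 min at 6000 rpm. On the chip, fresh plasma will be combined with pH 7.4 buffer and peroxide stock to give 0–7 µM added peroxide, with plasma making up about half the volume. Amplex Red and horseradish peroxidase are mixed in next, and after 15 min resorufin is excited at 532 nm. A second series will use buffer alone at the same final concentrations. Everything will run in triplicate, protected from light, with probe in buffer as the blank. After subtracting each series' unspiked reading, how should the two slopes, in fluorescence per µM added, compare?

I start with the amounts. The spike is at most 7 µM, while half-strength plasma brings roughly 300 µM albumin, 150 µM urate and 20–30 µM ascorbate. Peroxide also meets the plasma before it meets the detection reagents, so I need to consider losses both before and during detection.

Could the peroxide disappear first? Albumin's free thiol, at roughly 200 µM and a few per molar per second, gives a half-life of tens of minutes, which matters little during brief mixing. Catalase is much faster. Even a nanomolar trace from blood cells, at about 10⁷ per molar per second, gives a half-life near a minute, and it isn't used up. A few seconds on the chip would cost little, but a few minutes could cost most of the spike. Once added, a typical 10 nM of horseradish peroxidase should capture peroxide roughly ten times faster than that catalase, so the 15 min incubation is ample but cannot recover earlier losses.

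Would the captured peroxide then give its full signal? I doubt it. Ascorbate and urate can compete for oxidised peroxidase or reduce the probe's radical intermediate, spending peroxide without making resorufin. Ascorbate alone exceeds the highest spike severalfold and is comparable to a typical 50 µM of probe. Albumin, also in large excess, can bind probe and product and lower the fluorescence. These effects persist however quickly I mix, and subtracting the unspiked reading removes only an offset.

I therefore expect a substantially shallower slope in plasma, plausibly by severalfold, with differences between donors and possibly a nearly flat low end. A buffer calibration would underestimate plasma peroxide. I would dilute the plasma further, add peroxide last with probe and enzyme already present, and check spike recovery for each donor. Spiking resorufin separately would distinguish optical suppression from chemical loss. Ultrafiltration would remove catalase and albumin, but leave ascorbate and urate.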